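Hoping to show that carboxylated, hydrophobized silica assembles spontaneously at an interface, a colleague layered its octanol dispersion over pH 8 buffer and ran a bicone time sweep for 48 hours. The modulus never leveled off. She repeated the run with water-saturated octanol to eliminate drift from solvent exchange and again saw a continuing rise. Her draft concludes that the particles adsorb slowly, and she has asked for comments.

The repeat put the silica in wet octanol from the first minute. Dissolved water can aggregate these particles, which then sink onto even a repelling interface and inflate the modulus. Her control may therefore have strengthened the artifact.

She should monitor haze and supernatant concentration for 48 hours in dry, partly wet and saturated oil, and dry oil above buffer, reproducing the cell's material and depth. Adsorption needs separate support from pendant drop tension against a particle-free blank. If haze develops without a tension decrease, the draft should say probable sedimentation.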